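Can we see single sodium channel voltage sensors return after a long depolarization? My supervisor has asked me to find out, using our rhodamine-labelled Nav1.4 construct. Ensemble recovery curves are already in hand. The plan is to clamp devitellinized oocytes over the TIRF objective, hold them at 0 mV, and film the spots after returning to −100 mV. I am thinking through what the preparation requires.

Repolarizing current has to travel between cell and coverslip. If those touch, sluggish charging will masquerade as slow recovery, whatever my electrodes say. Making the glass less sticky is therefore insufficient. I must prop the membrane on a saline-soaked polymer while keeping it inside the evanescent field. Large polyethylenimine does that despite its charge. I will incubate cleaned glass with it (750 kDa, about 8.6 mg/mL in saline, 30 minutes), flush thoroughly and mount wet. I cannot assume submillisecond control, so I will first time the underside's repolarization using di-8-ANEPPS.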